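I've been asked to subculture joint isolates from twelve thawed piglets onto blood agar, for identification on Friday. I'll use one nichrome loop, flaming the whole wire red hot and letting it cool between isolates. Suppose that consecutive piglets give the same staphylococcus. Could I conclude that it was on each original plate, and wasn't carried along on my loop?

I'm trusting a few seconds of flame to clean something that then touches my sample. That fails if organisms sit where the heat doesn't reach. On piglet skin, hair and folds probably offer such shelter, and bacteria that survive a quick searing can end up on a joint swab.

My loop, though, is thin, bare metal. When it glows, it is hundreds of degrees hot right through, and anything on it is incinerated. There is no cool recess in which to survive.

So yes, I could rule out carry-over on the loop, although whether the organism caused arthritis is another question. Flame alone is enough for this job. I'll heat the full wire to redness, let it cool without touching anything, pick one colony and streak it as usual.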